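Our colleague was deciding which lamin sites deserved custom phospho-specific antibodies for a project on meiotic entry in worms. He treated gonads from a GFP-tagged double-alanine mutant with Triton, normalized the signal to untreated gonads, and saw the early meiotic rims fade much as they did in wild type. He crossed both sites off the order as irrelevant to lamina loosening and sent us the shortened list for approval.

Hold the order. Phosphorylation elsewhere can keep lamin extractable even when its normal inward shift fails, so your untreated gonads need their own analysis. In single equatorial planes, calculate (rim − background)/(interior − background) from each nucleus's mean intensities. Divide the transition-zone average by the mitotic average within each gonad, then compare genotypes using gonads as replicates. Wild type should come out below 1. If the mutant lies nearer 1, keep both sites as candidates. Few mutants have been examined this way, so judge the difference against your own variability.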